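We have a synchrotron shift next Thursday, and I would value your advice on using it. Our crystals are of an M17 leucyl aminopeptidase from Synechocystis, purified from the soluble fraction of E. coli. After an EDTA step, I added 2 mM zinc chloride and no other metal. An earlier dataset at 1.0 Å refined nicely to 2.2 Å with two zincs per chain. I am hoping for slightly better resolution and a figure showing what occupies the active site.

Collect from one crystal at 0.98 Å and again at 1.305 Å, on opposite sides of zinc's absorption edge. This matters more than extra resolution. Manganese acquired during expression can outlast EDTA and resist replacement at both sites, yet your earlier data would still refine nicely with zinc. Reports are too few to give you odds.

Before those runs, rinse the crystal in zinc-free cryoprotectant and take a fluorescence spectrum. A line at 5.90 keV indicates manganese, and one at 8.64 keV indicates zinc.

Process without merging Friedel mates, then calculate model-phased anomalous maps to a common resolution, checking their relative noise against any sulfur peaks. At 1.305 Å, a zinc site keeps only about 20% of its height, while a manganese site gains about 60%. Anything between may be mixed. A gain also fits iron, cobalt, nickel or copper, so consult the spectrum and bracket another edge if necessary.

Run the final refinement with the identified element's scattering factors and bond lengths. Caption your figure as the metal in this crystal, which may differ from the physiological cofactor.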